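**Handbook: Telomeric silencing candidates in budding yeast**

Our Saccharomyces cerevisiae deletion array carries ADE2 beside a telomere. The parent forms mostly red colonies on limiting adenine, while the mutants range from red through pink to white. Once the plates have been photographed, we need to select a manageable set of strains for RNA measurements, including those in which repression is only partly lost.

Select candidates by their growth on adenine-free medium, with no colour requirement or quota. This advice rests on limited evidence from a fission yeast centromeric reporter, so step 4 is essential here.

1. Pin quadruplicates onto minimal agar with and without adenine. The supplemented plate exposes sick strains.
2. Include the parent, a fully derepressed mutant and a mild mutant. Read the plates when the mild one outgrows the parent, because partial defects must be distinguishable.
3. Grade growth as strong, intermediate, slightly raised or parental, and provisionally keep both top grades. Whiteness finds severe defects about equally well, but in fission yeast intermediate growth is around fourfold richer in known silencing genes than pinkness.
4. Calculate known silencing genes divided by total strains for every growth and colour grade. This shows whether the advantage transfers. Extend the list until known genes stop appearing, checking that mild ones are included.
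5. Confirm deletions by PCR and measure native subtelomeric transcripts, since either plate readout can reflect adenine-specific effects.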